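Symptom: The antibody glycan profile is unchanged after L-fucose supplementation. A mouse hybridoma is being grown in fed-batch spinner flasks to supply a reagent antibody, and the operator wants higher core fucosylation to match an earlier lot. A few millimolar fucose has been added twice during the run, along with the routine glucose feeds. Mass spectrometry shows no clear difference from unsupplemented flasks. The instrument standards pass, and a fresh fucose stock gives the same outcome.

Remedy: Swap fucose for part of the glucose before rejecting it. Small additions to a complete glucose ration can miss a real response.

At each feed, replace 8, 17, 33 or 67% of the glucose mass with an equal mass of fucose, keeping glucose-only controls. If glucose becomes exhausted, reduce the percentage instead of topping up. Use the lowest effective level, as high ones can cost titer.

This advice comes from CHO cultures, where findings vary and dose or timing might explain the benefit. Test it in your hybridoma by also giving the same fucose schedule without removing any glucose.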